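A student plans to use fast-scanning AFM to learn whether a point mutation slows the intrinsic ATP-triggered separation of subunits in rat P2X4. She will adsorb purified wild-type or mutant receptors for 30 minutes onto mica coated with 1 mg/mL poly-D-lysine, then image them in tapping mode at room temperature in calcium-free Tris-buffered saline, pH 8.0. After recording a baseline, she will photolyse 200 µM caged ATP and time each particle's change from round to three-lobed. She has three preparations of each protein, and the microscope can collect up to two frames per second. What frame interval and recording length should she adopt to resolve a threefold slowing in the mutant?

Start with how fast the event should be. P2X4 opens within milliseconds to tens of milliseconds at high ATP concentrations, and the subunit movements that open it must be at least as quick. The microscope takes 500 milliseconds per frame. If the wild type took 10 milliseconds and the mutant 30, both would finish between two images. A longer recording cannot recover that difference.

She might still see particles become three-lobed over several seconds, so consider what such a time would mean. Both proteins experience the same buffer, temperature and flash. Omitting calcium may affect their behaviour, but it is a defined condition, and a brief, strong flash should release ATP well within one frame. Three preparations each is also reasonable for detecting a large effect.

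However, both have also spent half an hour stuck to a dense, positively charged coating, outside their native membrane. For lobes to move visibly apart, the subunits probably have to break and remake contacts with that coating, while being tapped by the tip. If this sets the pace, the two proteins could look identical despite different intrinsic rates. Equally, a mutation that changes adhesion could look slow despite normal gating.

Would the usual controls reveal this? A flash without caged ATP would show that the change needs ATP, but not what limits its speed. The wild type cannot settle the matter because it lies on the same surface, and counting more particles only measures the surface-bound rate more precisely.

The assumption so far has been that the receptors must sit on polylysine. Yet the coating only keeps them still, and she can tolerate some wandering provided she can find them in each frame. Loosening the attachment addresses the suspected restraint directly.

Would a freer receptor then outrun the microscope? Channel currents cannot settle that, because visible separation may continue well after opening. Here the answer comes from limited experimental evidence on P2X4 and could not be calculated. On salt-treated bare mica, lobes tend to emerge within a frame or so and keep spreading for around five seconds. On polylysine, the response usually takes minutes even with millimolar ATP, so her flash might produce nothing. Whether restraint or ATP binding to the coating is responsible is unsettled. Uncaging over wild type on both surfaces would expose the contrast.

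She should drop the coating, since it risks masking the mutation's effect, and adsorb onto bare mica pretreated for 30 minutes with 1 M KCl. Image at two frames per second for about a minute, comparing lobe spacing over time in averages of about ten particles. Include a flash-only control.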